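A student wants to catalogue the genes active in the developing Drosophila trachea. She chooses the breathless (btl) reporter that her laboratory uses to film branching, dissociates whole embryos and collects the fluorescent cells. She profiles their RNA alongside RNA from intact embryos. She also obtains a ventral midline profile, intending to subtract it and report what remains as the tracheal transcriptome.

The telling detail is that an imaging enhancer is her only criterion for sorting entire embryos.

**1. Why will her subtraction fall short?**

Under a microscope she picks out tubes by shape, but the sorter accepts every bright cell. With btl, that includes endoderm, lateral ectoderm and amnioserosa, none of which a midline profile accounts for.

**2. What enrichment should she expect?**

An exclusive marker rises by roughly p/f, the target's share of sorted RNA divided by its share of embryo RNA. A pure sort of a tissue contributing one tenth would give tenfold. With btl, expect nearer twofold for trachealess. Expression elsewhere and array compression also depress that ratio, so it cannot be converted directly into purity.

**3. What should she do?**

She should list all labelled tissues by high-gain imaging at each stage, try several gates, and measure markers of trachea, every other labelled tissue and an unlabelled tissue by qPCR. If off-target enrichment matches tracheal enrichment, she needs a different, validated label. Otherwise her catalogue describes only reporter-positive cells.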